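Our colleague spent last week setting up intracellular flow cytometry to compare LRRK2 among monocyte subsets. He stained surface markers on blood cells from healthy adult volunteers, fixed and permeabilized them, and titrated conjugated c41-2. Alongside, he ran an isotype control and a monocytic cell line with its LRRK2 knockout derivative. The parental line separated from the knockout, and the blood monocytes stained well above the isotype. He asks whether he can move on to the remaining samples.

He can go ahead as planned.

This stain runs into an abundance problem when the target is endogenous Lrrk2 in mice. In culture, mouse macrophages hold around a fifth of the human amount, and wild-type mouse cells can overlap with knockouts even though the antibody binds their protein well. That is when it pays to order BAC transgenics overexpressing normal mouse Lrrk2 alongside the knockouts.

His blood came from human volunteers. Human monocytes have enough native LRRK2 for ordinary intracellular staining, and his controls are consistent with that. An overexpression system would add work while taking him away from the native levels he wants to compare. He also has no reason to change clones or amplify the signal.

He should keep the antibody concentration he selected, hold fixation and cytometer settings constant, and include the cell line pair in each batch. For every donor, he can then report each subset's median fluorescence above its own background control and compare the subsets within that donor.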